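Returning a retina to darkness is meant to show whether a long recording has drifted. From my reading, though, background light probably loosens the circuit's usual suppression of weak flash responses, so later dark readings can come out high and hide deterioration. The general point I take is that restoring the surroundings needn't restore the tissue.

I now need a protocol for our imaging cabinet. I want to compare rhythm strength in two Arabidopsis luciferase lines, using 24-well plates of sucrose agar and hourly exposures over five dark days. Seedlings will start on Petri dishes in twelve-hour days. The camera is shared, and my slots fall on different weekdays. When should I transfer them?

My darkness will be identical each run, like the retina's, but the lead-up might vary. Days spent in wells are my equivalent of background light. A line that waits longer could be mislabelled as weakly rhythmic.

In 96-well plates, extra light/dark cycles increase damping and failed fits, and cost about an hour's phase delay each. The cause is unknown, so roomier wells may or may not help. I'll compare zero to three cycles in mine, with age matched at recording.

By default, I'll sow to suit each slot, transfer at about six days old late in the light period, and image from that dusk. Seedlings that can't be fitted will stay in the average with a relative amplitude error of 1.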